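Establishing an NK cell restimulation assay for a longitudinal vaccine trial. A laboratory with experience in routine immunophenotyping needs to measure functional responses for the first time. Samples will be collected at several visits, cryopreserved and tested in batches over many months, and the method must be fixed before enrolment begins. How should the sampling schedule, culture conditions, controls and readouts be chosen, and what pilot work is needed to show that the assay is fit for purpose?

I would use an 18-hour PBMC stimulation with a flow cytometry readout, testing all of each participant's visits together. Collect at baseline (twice if possible), two to four weeks after each dose and six months, adding days 1 to 3 for innate activation. Freeze PBMC within eight hours, in several vials of 10 million, and bank serum.

Rest thawed cells for two to four hours, then culture 500,000 per round-bottom well in RPMI with 5–10% AB serum from one reserved lot. Add anti-CD107a at the start, and brefeldin A and monensin for the last four hours. Fixed serum isolates cellular changes, whereas parallel autologous serum wells capture vaccine-induced antibody effects. If antibody function is the main question, measure CD107a on standard donor NK cells with paired pre- and post-vaccination sera for six hours, analysing each vaccine type separately.

Include medium alone, antigen, IL-12 plus IL-18, K562 and a reference donor in every batch. Measure CD107a, IFN-γ and CD25 on live CD3-negative CD56-positive cells, aiming for 5,000 NK events, and choose one background-subtracted primary endpoint. For cellular responses to influenza, favour IFN-γ, because IgG in pooled serum already drives CD107a and CD25, which may barely change after vaccination. Stratify by cytomegalovirus status, as seropositive donors may show little boost. These patterns vary between laboratories, so check them in your pilot.

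Pilot with about ten donors, including pre- and post-vaccination pairs. Titrate antigen and antibodies, screen serum lots, and test processing delays and freezing. Compare intact and protein G-depleted portions of your lot to see which readouts depend on IgG. Repeat across three days and two operators, aiming for CVs below about 25% on clear positives. Then fix gating, responder thresholds and acceptance criteria, such as 80% viability, having confirmed that the expected vaccine effect exceeds assay variation.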